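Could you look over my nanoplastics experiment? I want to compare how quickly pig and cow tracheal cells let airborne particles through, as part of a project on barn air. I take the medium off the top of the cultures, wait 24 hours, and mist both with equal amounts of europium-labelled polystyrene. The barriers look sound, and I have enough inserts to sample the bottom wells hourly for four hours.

Those early hours are when surface liquid could mislead you most. One culture may accumulate several times more overnight, leaving its particles diluted and farther from the cells.

Before misting, recover the undiluted liquid from extra inserts and compute 10 × µL / cm² for depth in µm, adding the deposited mist. Layers below about 10 µm require confocal measurement. Afterwards, count europium in top rinses separately from cells and bottom wells, and include a 24-hour harvest.

Depth is a suspected cause of lag rather than a proven one. Before claiming a species difference, check that it survives matched depths with barriers intact.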